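The enzyme AMPK emerges from bacteria with a self-added phosphate that steadies its drug-binding pocket. Replace one activation-loop cysteine with serine and that phosphate goes missing, possibly because oxidation of the cysteine drives its addition. A poor drug response could then be attributed directly to the cysteine. In general, a residue changed for one reason may also support an earlier step that the assay takes for granted.

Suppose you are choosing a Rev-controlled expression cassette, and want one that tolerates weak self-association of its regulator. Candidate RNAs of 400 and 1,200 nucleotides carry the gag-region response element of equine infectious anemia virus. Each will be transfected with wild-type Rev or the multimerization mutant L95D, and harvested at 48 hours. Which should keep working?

The choice rests on a single substitution, and any prerequisite it removes will register as a need for the targeted function. AMPK's prerequisite is a phosphate, while Rev's is being in the nucleus. L95D disrupts nuclear localization too, so expect both cassettes to fail, and a usable one to be discarded. Dependence on multimerization tends to rise with length, so a fair test should favor the shorter RNA. Phosphorylation can be equalized after purification, but Rev needs a new construct.

1. Fuse an SV40 nuclear localization signal to L95D's C-terminus, before the stop codon. Rescue is partial, so modest deficits are ambiguous.
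2. Alternatively, use E109K, which localizes normally but retains some self-association.
3. Confirm location by immunofluorescence and weakened self-association by co-immunoprecipitation.
4. Measure cytoplasmic, nuclear and total RNA against wild-type and no-Rev controls.
5. Retest whenever an insert lengthens the transcript, counting retained introns.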